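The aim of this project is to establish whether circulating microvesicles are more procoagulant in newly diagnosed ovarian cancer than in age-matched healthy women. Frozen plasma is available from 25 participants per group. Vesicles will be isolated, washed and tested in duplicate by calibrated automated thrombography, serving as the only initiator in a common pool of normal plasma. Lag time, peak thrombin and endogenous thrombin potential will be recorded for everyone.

**Assay conditions.** All measurements will use plasma whose tissue factor pathway inhibitor (TFPI) has been blocked. Corn trypsin inhibitor and phospholipid will be omitted, but that alone would leave weak samples with irreproducible, incomplete curves, biasing peaks upward and selectively losing controls.

To limit background, the pool will be drawn into low-contact-activation citrate tubes after a discard tube, spun twice at 2,000 g for 15 minutes and frozen at −80°C. Sample and calibrator plasma will receive inhibitory anti-human TFPI antibodies, initially 100 µg/mL, for 15 minutes at 37°C. Wells containing 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin will be warmed for 10 minutes, started with calcium and substrate, and read for 90 minutes.

**Acceptance.** Because supporting evidence is limited, an antibody titration must first demonstrate flat blanks and complete control curves.

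**Analysis.** Peak thrombin will be compared by Mann–Whitney test, with no exclusions for low activity. Storage times will be reported by group. No claims will be made about individual thrombosis risk.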